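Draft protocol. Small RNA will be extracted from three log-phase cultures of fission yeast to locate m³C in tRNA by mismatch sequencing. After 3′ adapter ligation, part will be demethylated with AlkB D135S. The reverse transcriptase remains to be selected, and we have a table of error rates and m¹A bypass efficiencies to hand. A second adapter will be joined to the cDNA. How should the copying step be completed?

Comments. The table measures two properties, and the experiment depends on a third. A proxy ranks candidates correctly only if it tracks the property needed, and enzymes can change places when the substrate changes. Your table would probably point to HIV-1 RT or RT-1306, and a weaker signal could leave partly modified sites below your cutoff.

On synthetic RNA and human tRNA, ProtoScript II reads through m³C and miscopies it strongly, although it derives from M-MuLV. On limited evidence, and for unknown reasons, it stops less than HIV-1 RT and mutates a little more than either HIV enzyme. I suspect that it will suit yeast too, but that needs checking.

1. Add synthetic m³C RNA before ligation, ideally in a yeast anticodon-loop context.
2. Start with ProtoScript II in its supplied buffer, with 1 mM dNTPs and 10 mM DTT.
3. Incubate for one hour at 42 °C, then 16 hours at 35 °C.
4. Score mutated read-through on the spike-in against all reads reaching the site, counting stops.
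5. Check position 32 of serine and threonine tRNAs, which should show mainly C-to-T changes that fall after AlkB.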